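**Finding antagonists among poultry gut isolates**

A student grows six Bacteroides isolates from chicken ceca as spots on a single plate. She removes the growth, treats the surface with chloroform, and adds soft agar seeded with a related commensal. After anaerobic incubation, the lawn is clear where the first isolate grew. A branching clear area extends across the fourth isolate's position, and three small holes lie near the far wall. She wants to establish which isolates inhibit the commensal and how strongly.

Test each isolate on a plate of its own before assigning any activity. A peptide that diffuses poorly may remain on the surface, where molten agar apparently spreads it into streaks and detached patches. Reading by position could wrongly credit the fourth isolate, while dismissing the holes as phage plaques or damage could discard real inhibition. Proceed as follows.

1. Document the entire original plate, recording cleared footprints, connected streaks, and detached patches separately. Follow streaks back toward possible sources. Enter the fourth isolate as unresolved, and leave the distant holes unassigned.
2. Prepare replicate individual plates and a control without a producer. Because some clearing has an uncertain origin, include all six isolates.
3. Outline every footprint before removing the cells. Pour in a consistent manner with minimal swirling, and record the entry point and direction.
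4. Change that direction between replicates. Streaks that follow the flow support displacement, whereas comparable gaps in the control suggest a defective overlay.
5. Score an isolate as active if inhibition recurs. Expect the outline to vary, and demand neither a circle nor a minimum width. Retain candidates that inhibit their own lawn, as these producers can do so.
6. Measure strength separately, since the cleared area partly reflects the pour and can exaggerate potency. Place about 5 µl of serially diluted peptide on an overlay that has already hardened, or titrate it in broth. Include a solvent control, because even mild acid can inhibit growth.
7. Where feasible, verify that deleting the suspected gene reduces inhibition and complementation restores it.

Evidence for this behavior covers only a few related producers. How often and how far material moves is unknown, so generous spacing cannot replace separate plates. Readily diffusing inhibitors should still form ordinary halos, and an irregular outline alone does not identify a peptide.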